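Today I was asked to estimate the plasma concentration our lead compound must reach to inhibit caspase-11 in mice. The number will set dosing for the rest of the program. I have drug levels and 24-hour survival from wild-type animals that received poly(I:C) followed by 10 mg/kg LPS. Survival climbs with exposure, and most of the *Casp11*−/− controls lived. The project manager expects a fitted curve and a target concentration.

These deaths arise when LPS meets two sensors, TLR4 and the caspase-11 that poly(I:C) has induced. With a moderate challenge, both can be needed to kill. My curve might therefore measure the exposure that blocks TLR4, and every later dose would inherit the mistake. I need data from a challenge that losing TLR4 cannot rescue.

I'll ask for intraperitoneal poly(I:C) at 10 mg/kg, then intraperitoneal ultrapure *E. coli* O111:B4 LPS in PBS after seven hours. Opti-MEM is unsuitable because its insulin promotes a hypoglycemic death dependent on TLR4 and complement.

Next comes the decisive part. We bracket 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, since that number is poorly established and our colony and lot may differ. We take the smallest dose at which *Tlr4*−/− mice consistently reach humane endpoints, then check that *Casp11*−/− mice keep an edge. We don't back off to get a wider response range. If both conditions can't be met, I can't derive this target from survival.

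Observation must extend past 48 hours, because mice lacking TLR4 can take twice the day or so that wild-type mice take.

My curve should then plateau low. Roughly one knockout in four may live, and concurrent knockouts set the ceiling for a selective drug. Separating 25% from zero at 80% power costs about 25–30 mice per group, so I'll use the pilot's event times to plan a log-rank test and collect temperatures as well.

Before fitting, I want compound versus vehicle in *Tlr4*−/− and wild-type animals, plus an inactive analog if available. The benefit must persist without TLR4, which speeds death even at high doses. Binding or enzyme data must address downstream alternatives such as gasdermin D.

My report will say that this model is only partly driven by caspase-11, and that its calibration does not cover live infection, LPS priming or unprimed animals.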